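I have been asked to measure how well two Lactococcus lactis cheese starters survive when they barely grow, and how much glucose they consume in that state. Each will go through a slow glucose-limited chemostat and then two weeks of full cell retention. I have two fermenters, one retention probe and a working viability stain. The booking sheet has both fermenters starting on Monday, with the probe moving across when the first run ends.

That would leave my second starter in its chemostat a fortnight longer. Passing five volume changes ensures medium washout, but the cells might still adapt differently. In recombinant Komagataella phaffii, an extra week or so can nearly double later maintenance and reduce viability and yield. The evidence is thin, so I won't assume that size for Lactococcus.

I'll cap both chemostats at the same number of volume changes (dilution rate times hours), confirm steady state, and inoculate the second a fortnight later. Replicates at two durations would tell me whether waiting matters here.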